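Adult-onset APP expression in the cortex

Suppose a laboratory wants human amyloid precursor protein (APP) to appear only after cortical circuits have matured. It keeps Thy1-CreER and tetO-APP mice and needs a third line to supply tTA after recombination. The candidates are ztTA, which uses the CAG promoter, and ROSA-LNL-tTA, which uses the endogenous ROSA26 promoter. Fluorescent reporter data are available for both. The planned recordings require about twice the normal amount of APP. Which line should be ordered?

The usual choice is the line with the stronger promoter and better reporter performance, ztTA, but neither property guarantees expression with a different driver and responder. With neuronal CreER and tetO-APP, expect ztTA to leave APP near its endogenous level until shown otherwise. Order ROSA-LNL-tTA, which gives roughly two to three times endogenous APP in such crosses.

Before expanding, breed about four mice each as nontransgenic, responder-only, converter-plus-responder, untreated triple and induced triple groups. Give tamoxifen at about eight weeks and collect cortex two weeks later. First look for human APP with 6E10, running a known positive lysate alongside. Then measure total APP with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean. A result of 1 means no added protein. Untreated triples reveal any leak. If the transgene is absent, examine stop-cassette excision and tTA transcripts.

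This preference rests on one laboratory's experience, and a defect peculiar to its ztTA colony has not been excluded. The pilot establishes whether the choice works in your own animals.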